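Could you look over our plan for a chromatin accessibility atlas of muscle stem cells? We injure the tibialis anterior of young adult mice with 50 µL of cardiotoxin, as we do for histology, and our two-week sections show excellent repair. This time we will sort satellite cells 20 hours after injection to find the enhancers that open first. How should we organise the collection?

Reduce the injection to 10 µL before collecting anything. Cardiotoxin injury costs satellite cells as well as fibres, and 50 µL kills more of them and delays division, so your atlas would describe a few lagging survivors. Your two-week sections cannot reveal this, because the population catches up later.

Expect losses even at 10 µL, which is not a proven optimum. Pilot it at 20 hours, dividing cells per injured muscle by cells per uninjured muscle to estimate survival. Then divide each library's cell requirement by a cautious pilot yield to decide how many muscles to pool.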